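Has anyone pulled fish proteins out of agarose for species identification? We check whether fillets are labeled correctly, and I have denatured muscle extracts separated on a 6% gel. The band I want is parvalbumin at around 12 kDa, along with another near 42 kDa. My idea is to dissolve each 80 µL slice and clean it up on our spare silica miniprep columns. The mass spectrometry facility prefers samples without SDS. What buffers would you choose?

The choice that matters most comes before melting: give each slice fresh β-mercaptoethanol or DTT at roughly 1%. If you copy a DNA cleanup, protein can load well and remain trapped on the membrane, perhaps because heating oxidizes it into aggregates. A reducing eluent cannot substitute for this early addition.

Mix each slice with 800 µL of 7.5 M NaI and 320 µL of 3.75 M NaCl, which makes them 5 M and 1 M, and add 12 µL of β-mercaptoethanol. Take the pH to just under 5 for somewhat better capture of the little parvalbumin. Warm until just dissolved, load in several spins, and wash with absolute ethanol, since 70% strips protein.

To avoid SDS, elute with 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5. It is somewhat less efficient than SDS, and the facility will still need to remove the CHAPS. Supporting data are sparse, so try a known quantity with and without the early thiol and compare the eluates on a gel.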